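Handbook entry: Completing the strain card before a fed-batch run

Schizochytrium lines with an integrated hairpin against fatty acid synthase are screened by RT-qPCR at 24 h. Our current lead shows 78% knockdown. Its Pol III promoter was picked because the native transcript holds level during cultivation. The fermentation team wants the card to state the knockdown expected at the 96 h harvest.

1. Check for a native or added RNA-dependent RNA polymerase (RdRP). Without one, expect silencing to fade despite the steady promoter, possibly because nothing amplifies the signal.

2. For such lines, use K(96) ≈ K(24) − 0.20, where K is fractional knockdown. Enter "about 58%, estimated", since copying 78% would overstate late repression.

3. Add a range of 43–73%. The deduction only reflects roughly what adding an RdRP restores, so its size is uncertain.

4. Assay three transformants against the parent at 96 h, so that a measurement can replace the estimate.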